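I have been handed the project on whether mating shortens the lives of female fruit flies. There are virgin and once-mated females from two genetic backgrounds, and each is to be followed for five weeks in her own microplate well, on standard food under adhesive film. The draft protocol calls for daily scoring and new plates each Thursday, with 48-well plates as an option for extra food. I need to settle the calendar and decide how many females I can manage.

One female won't exhaust her food, but I doubt that food sets the schedule. Moist medium under film produces condensation, and the droplets seem to kill flies. If one background is more susceptible, I could mistake accidents for biology. The 48-well option won't fix that and might hurt the older females.

So I'll change plates on Mondays, Wednesdays and Fridays for everyone. That makes about fourteen transfers, and I'll cut plate numbers to fit. I'll use 96 wells with 170 µL each, cooled and surface-dried before sealing. Aspirating through crosses in the film into matching positions will spare them anesthesia. I also want fans and uniform lighting.

I'll write down droplets and stuck bodies, then calculate deaths over flies alive for each day of plate age. A sawtooth that resets at transfer would make me suspect the wells.

The evidence is thin and comes from males, so I can't promise normal lifespans. Before allowing weekly changes, I'd need a replicated five-week pilot of both schedules beside vials, covering every group. The most sensitive group would decide.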